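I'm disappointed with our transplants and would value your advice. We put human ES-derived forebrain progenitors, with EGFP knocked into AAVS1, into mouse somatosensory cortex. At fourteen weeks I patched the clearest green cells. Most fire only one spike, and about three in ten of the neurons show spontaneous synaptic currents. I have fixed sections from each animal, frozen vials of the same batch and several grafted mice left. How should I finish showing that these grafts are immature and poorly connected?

First find out how many of the human neurons you could see. EGFP can switch off as progenitors become neurons, even at AAVS1. If that loss follows maturation, your clearest cells will tend to be the least developed. The evidence is sparse and gives no dependable size for the effect, so check it as follows.

1. Thaw a vial and confirm that almost every cell starts out green. Differentiate the culture and watch for fading.

2. Stain your sections for human nuclear antigen and NeuN, adding SOX2 and DCX on neighboring sections. This finds the graft without relying on EGFP.

3. Make the count that matters most. Mark human neurons with the green channel off, then reveal it and grade them bright, dim or negative. For each mouse, calculate f, the fraction you could have targeted. Calibrate native fluorescence against live slices, since anti-GFP staining would reveal cells invisible at your rig.

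4. Compare visibility in mature and immature cells, and at a later age if you can. Darker mature cells indicate a skewed sample.

5. In the remaining mice, include dim cells and put a red dye in the pipette. Log each cell's brightness and whether it sits in the core or among host cells, then stain to confirm that it is a human neuron.

6. Calculate the overall proportion with input as p = f × v + (1 − f) × u. Your v is 0.3, and u is the unknown proportion among invisible neurons. If f were 0.4, p could lie anywhere from 12% to 72%, before sampling error.

7. Measure u by patching nonfluorescent cells within the graft and verifying their origin afterward.

For now, attribute your findings to EGFP-positive cells and say that more mature, connected neurons may have been missed. The grafts could still be immature, because human neurons develop slowly. Your spontaneous currents also cannot tell you whether the input comes from the host.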